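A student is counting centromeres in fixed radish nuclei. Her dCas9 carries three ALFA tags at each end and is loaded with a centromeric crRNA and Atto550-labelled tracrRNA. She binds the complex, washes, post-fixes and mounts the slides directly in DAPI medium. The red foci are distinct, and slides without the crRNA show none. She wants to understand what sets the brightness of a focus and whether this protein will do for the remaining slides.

These slides go from post-fixation to mounting without meeting an antibody, so all the specific red light comes from the guide.

Suppose a focus holds N complexes, each contributing an average intensity r through its tracrRNA dye. With nuclear background B, the measured intensity is F = N × r + B. The specific signal is therefore F − B = N × r.

Tag number becomes important when the protein is detected with an anti-ALFA minibody and a fluorescent secondary antibody. The signal is then N × a, where a is the antibody fluorescence per complex. Because a rises almost proportionally from three to twelve tags, six at each end would give about twice the signal of three at each end.

Her measurement contains no such term. Extra tags would add no Atto550, and her distinct foci show that the present protein binds well enough. She should keep it, collect unsaturated images at fixed settings, and count foci as usual, using the slides without crRNA to set the detection threshold.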